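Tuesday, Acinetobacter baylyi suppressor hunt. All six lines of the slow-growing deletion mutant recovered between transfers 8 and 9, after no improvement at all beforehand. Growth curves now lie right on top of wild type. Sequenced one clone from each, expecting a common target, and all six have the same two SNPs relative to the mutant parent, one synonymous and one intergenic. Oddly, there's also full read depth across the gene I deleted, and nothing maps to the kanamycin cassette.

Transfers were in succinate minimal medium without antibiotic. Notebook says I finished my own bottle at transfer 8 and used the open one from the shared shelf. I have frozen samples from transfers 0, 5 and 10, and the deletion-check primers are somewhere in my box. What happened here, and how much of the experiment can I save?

Your lines were almost certainly taken over by an A. baylyi strain carrying the intact gene, most likely from the shared bottle at transfer 8. A suppressor wouldn't restore the deleted sequence, and six independent lines wouldn't acquire the same two SNPs. Those are probably the contaminant's fingerprint.

Because A. baylyi is naturally competent, wild-type DNA could also have repaired the deletion, but that only fits well if both SNPs lie close to the gene. Either way, these clones aren't suppressors. Transfer 5 is probably clean, so you should lose only the transfers since then.

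To confirm it:

- Plate transfers 0, 5 and 10 from each line with and without kanamycin. I'd expect slow, resistant colonies at 0 and 5, and mostly fast, sensitive ones at 10.
- Run the deletion-check PCR on those populations, with parent and wild-type controls. Add a reaction with one primer inside the deleted gene, which detects rare wild type better than flanking primers do.
- Pull the shared bottle and warn its other users. Plate 100 µl and incubate about 10 ml uninoculated, since medium that looks clear can still hold cells.
- Look for the two SNPs in your lab's wild-type stocks to identify the source.

If transfer 5 passes, restart all six lines from it. If it contains wild type, the contamination predates the bottle, and you should start from separate, PCR-verified mutant colonies. You may recover mutants from transfer 10 on kanamycin, and any unusually large colonies deserve a check, but I wouldn't continue those populations.

For the rerun, give each line its own medium aliquot, carry an uninoculated blank, and include kanamycin at your usual concentration. Freeze every two or three transfers, and PCR any improved line before sequencing it. Eight transfers without improvement is still early, so allow 20 to 30. Meanwhile, spread about 10⁸ mutant cells on succinate kanamycin plates, where faster colonies may give you suppressors sooner.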